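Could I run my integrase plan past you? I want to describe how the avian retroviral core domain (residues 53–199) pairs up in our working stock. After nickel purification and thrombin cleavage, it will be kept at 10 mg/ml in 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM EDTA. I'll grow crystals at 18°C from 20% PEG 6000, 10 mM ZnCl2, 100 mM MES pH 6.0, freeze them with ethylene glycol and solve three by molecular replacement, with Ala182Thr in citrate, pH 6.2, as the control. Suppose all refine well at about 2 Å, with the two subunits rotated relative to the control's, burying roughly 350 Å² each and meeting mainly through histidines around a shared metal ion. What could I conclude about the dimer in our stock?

Let's draw the two solutions side by side. Our stock is at pH 7.5 with EDTA and no added metal, so it has essentially no free zinc. Mixing it equally with reservoir gives 5 mM zinc against 0.5 mM EDTA and roughly 0.3 mM protein. We have overwhelmed the chelator, leaving plenty of zinc to bridge surface histidines, even at pH 6.0.

Could that create the pairing? Burying 350 Å² per subunit is typical of a lattice contact, and roughly half or less of what the usual integrase core dimer buries. A small interface can be stable if a metal holds it together, but that metal is very probably the zinc we added. For this to be our stock's dimer, the site would have to retain a metal, perhaps column nickel, against 1 mM EDTA, or hold together without one. Both are unlikely. Three well-refined crystals would only show that the same conditions reproducibly select the same arrangement.

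Does our control help? It changes both the residue and the crystallisation solution, and citrate itself chelates zinc. We therefore can't attribute the rotation to residue 182, or infer that the two proteins pair differently before crystallisation.

We could conclude that the domain forms a metal-bridged pair in these crystals, most likely induced by zinc and packing. Our stock more probably contains the conventional dimer, possibly exchanging with monomer, although these structures wouldn't establish that. We should check symmetry mates for the conventional interface, identify the metal with anomalous data across the zinc edge, and crystallise both proteins under matched zinc-free conditions. To describe the stock itself, we need analytical ultracentrifugation or SEC-MALS in its own buffer at several concentrations. Since mass alone can't distinguish two dimers, we would then compare SAXS data with both models, or test whether mutating the bridging histidines affects pairing.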